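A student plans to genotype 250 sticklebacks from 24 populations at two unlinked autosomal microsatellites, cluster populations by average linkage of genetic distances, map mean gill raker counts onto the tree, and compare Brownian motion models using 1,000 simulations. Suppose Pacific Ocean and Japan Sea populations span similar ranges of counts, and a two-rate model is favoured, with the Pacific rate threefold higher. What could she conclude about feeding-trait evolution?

It helps to ask where her threefold difference comes from. A Brownian rate is roughly squared trait difference divided by branch length. If the lineages span similar ranges of counts, much of the difference probably comes from the tree, with dissimilar Pacific populations sitting on short branches.

The handling of the fish is unlikely to supply it. Fixative and ethanol shrink tissue but do not change the number of bony rakers, and staining mainly makes the smallest ones easier to see. Missing an occasional raker matters little unless the populations are joined by almost no branch length. PCR is less neutral, because slippage produces stutter and primer-site mutations hide alleles, possibly in only one lineage. With two markers, one such problem affects half of her genetic data.

Even perfect genotyping leaves the main difficulty. Two loci give only two independent records of population history, sampled in about ten fish per population, and unrelated alleles can share a length. Distances could easily be wrong by roughly twofold or more, with near-zero values arising by chance. Average linkage joins those accidentally similar populations first and assumes equal rates of divergence, although small populations drift faster. A pair placed at a tenth of its true distance contributes ten times too much to the rate, so one or two bad joins could create the whole result. Her 1,000 simulations treat the tree as correct and cannot reveal this.

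She can conclude only that two rates fit better on this particular tree, which does not establish faster feeding-trait evolution in Pacific fish. Tree error is the likeliest explanation, although similar ranges do not prove equal rates. She should check which population pairs drive the result and refit with each locus separately, then obtain many more loci, ideally genome-wide SNPs, and repeat the comparison across plausible trees with error in the population means included.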